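**When a hairpin adapter stays closed**

In library preparation that opens a deoxyuridine (dU) hairpin adapter after ligation, a free-adapter control can pass while most ligated product stays uncut. This happens with Thermolabile USER II and single-stranded DNA ligated using Quick Ligase (T4 DNA ligase) and PEG.

USER II cuts free adapter almost completely in fresh, full-strength ligation buffer. Added directly to a completed ligation that has been heated to 95°C and diluted twofold, it cuts only about a tenth of the ligated product. Trusting the control would send mostly closed hairpins into PCR.

**Why direct digestion fails**

The ligated product itself is cut well once it is purified and moved into CutSmart buffer. What blocks direct digestion is unknown. Something in the heated ligation may inhibit the enzyme, or the half-strength buffer may simply be unsuitable.

**Purify, then digest in CutSmart**

Add 40 µL of water to 10 µL of ligation, purify on an RNA Clean & Concentrator column, and elute in 10 µL. Combine each 5 µL of eluate with 3 µL of water, 1 µL of 10× CutSmart and 1 µL of USER II (1 U/µL), and incubate for 15 minutes at 37°C. Expect about 85% cleavage and, with picomole amounts of a roughly 100-nt product, about 10% loss on the column.

This procedure changes the buffer and removes ligase and PEG together, so copy it whole before varying its parts. Place the dU in the hairpin stem, where free adapter is cut more completely than in the loop.

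**Check cleavage on ligated product**

Ligate a defined-length oligonucleotide under your real conditions, including any heating. Split it three ways: direct USER II, direct USER II plus 1× CutSmart, and column cleanup followed by USER II in CutSmart. Run each on a denaturing gel beside its own no-enzyme control, processed and loaded identically, and quantify the intact ligated band:

Cleaved fraction = 1 − (treated intensity / untreated intensity).

If CutSmart alone restores cleavage, you don't need a column before digestion.

**Where cleanup is needed**

Unheated ligations, other ligases and other USER enzymes may behave differently, so run this check first. Check column recovery too if you work with trace cDNA. Free adapter in fresh ligation buffer needs no cleanup, even with 17.5% PEG 6000.

If direct addition already cleaves ligated product in your exact workflow, keep it. Otherwise, purify the ligation and digest in CutSmart.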